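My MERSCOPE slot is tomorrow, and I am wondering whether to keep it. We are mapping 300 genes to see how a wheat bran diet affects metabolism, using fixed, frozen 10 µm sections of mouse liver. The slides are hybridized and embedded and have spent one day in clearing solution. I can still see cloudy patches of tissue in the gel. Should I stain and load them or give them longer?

Give them longer. Lasting visibility can be harmless in plant material such as young wheat spikes, where cell walls probably resist protease and detergent. Your sections are mouse liver, which has no such walls, so cloudiness points to incomplete clearing and the usual transparency endpoint applies. Continue according to the manufacturer's instructions, including its guidance on resistant tissue and maximum incubation times, and inspect the gels daily. Once the tissue is transparent, stain and image as normal. If the patches are still there tomorrow, move your booking.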